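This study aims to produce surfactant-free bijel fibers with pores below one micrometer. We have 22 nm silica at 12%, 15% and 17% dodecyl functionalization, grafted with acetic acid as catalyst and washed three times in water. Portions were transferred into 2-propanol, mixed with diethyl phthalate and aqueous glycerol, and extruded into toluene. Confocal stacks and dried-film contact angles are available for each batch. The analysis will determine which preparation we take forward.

Batches are usually ranked by contact angle, but this largely misses differences in particle ionization. Ours probably left the washes near pH 3, which keeps their charge low even in alcohol. We will therefore bring aqueous portions of each batch to pH 7 and pH 8 with 0.1 M NaOH before solvent exchange, retaining unadjusted controls. We expect up to roughly tenfold refinement, although adsorption barriers would predict coarsening. Because the mechanism is unsettled and the best pH depends on grafting, we will select the combination using pore sizes measured from center to edge.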